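Count every PCR peak from an Arctic water sample, and you may report a species of Pseudo-nitzschia that isn't there. Primers considered specific to that diatom genus also amplify a cold-water diatom from another, giving a product of plausible size. Take a selective tool into new surroundings, and it meets things it was never tested against.

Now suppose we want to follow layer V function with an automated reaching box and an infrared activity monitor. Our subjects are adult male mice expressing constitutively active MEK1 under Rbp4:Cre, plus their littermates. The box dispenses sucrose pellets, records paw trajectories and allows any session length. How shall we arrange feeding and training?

Our primer, so to speak, is the driver, and our unfamiliar ocean is the body outside the cortex. The unintended match happens to be liver. Rbp4:Cre recombines there, and these mutants develop enlarged livers, so we risk crediting neurons with another organ's effects. And whereas a stray peak can be set aside afterwards, we must protect these animals beforehand.

They can become ill and die under routine mild food restriction, although the cause isn't established. So take chow away for only 2-4 hours, then run one 5-minute session a day. Pilot the shortest fast, confirming that controls improve in this box, and watch body condition daily. If the monitor shows less movement, call it lower spontaneous activity, possibly systemic, and withhold any claim about layer V.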